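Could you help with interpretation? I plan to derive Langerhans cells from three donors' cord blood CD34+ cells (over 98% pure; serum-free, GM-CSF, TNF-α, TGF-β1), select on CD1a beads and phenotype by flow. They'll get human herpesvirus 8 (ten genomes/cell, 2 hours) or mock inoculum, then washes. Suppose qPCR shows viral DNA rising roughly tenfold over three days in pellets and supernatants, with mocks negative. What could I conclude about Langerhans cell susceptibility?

My first question is which cells would be making the DNA. CD34+ cultures can also yield dermal-type dendritic cells, which may carry CD1a and admit HHV-8 through DC-SIGN. However, serum-free culture with TGF-β1 and no IL-4 strongly favours Langerhans cells and disfavours DC-SIGN expression. If contaminants were roughly 2% of cells and held a proportionate share of virus, they would need about a 450-fold increase to explain the whole rise. That is possible for a herpesvirus, but less likely than replication in the dominant population, and the flow phenotyping should expose any substantial langerin-negative, DC-SIGN-positive fraction.

Could leftover inoculum mislead me? Negative mocks don't exclude it, but residual virus can only persist, decay or move between cells and medium. It cannot raise DNA tenfold in both compartments.

With the expected langerin-positive phenotype, I would conclude that these cord blood-derived Langerhans cells are susceptible to HHV-8 and support viral DNA replication and release, consistent with productive infection. I would stop short of claiming infectious progeny or a particular infected fraction, since qPCR measures neither.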